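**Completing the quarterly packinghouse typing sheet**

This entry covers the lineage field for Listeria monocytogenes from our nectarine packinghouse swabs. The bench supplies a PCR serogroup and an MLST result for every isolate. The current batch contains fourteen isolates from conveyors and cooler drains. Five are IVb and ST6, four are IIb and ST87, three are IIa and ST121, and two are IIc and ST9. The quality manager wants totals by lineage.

1. Read the sequence type column first. Serogroup can mislead for novel types, because lineage III can be frequent in packinghouses and sometimes carries ORF2819, which gives a IIb result. New types with no close relative need phylogenetic placement. Every type in this batch is established and has a known lineage, so that concern does not apply.
2. Apply the standard conversion, entering IVb and IIb as lineage I and IIa and IIc as lineage II. No tree is required, because these genotypes have already been placed.
3. Confirm that each entry agrees with its sequence type, which catches copying errors. ST6 and ST87 belong to lineage I, while ST121 and ST9 belong to lineage II. All fourteen agree.
4. Keep the serogroup and sequence type beside each lineage, so that a later reader can see the basis for the call.
5. Report nine lineage I isolates and five lineage II isolates. Mark the sheet as final, since no assignment is waiting on further work.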